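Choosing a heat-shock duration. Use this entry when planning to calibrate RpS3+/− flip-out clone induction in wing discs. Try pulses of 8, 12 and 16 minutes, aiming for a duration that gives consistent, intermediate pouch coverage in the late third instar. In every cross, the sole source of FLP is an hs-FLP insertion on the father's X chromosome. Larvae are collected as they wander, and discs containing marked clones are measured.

Minute coverage is lower in males, which distorts comparisons when groups contain different proportions of the sexes. Here only daughters inherit the father's X, so every disc with clones is female. The groups cannot differ in sex ratio, and the ordinary calibration applies.

1. Collect eggs over a short, fixed window and keep vial density similar, so that larvae reach the heat shock at comparable stages.
2. Run all three durations in the same session, because coverage varies from batch to batch.
3. Dissect after the same interval for every vial, giving all clones equal time to grow.
4. Divide marked area by pouch area in each clone-bearing disc, which allows for differences in disc size. Expect about half the larvae to lack clones, since sons have no FLP.
5. Repeat the series on other days to see how reproducible each setting is.
6. Compare the mean and spread for each duration, with no further subdivision of the larvae. Adopt the pulse that most consistently gives intermediate coverage.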